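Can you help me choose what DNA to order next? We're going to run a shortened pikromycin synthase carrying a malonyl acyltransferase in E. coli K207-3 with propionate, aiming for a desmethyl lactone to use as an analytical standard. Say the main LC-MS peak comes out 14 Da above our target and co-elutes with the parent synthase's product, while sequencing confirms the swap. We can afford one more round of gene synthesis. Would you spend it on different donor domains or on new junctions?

A peak 14 Da above your target arises when the module incorporates a methylmalonyl unit where you intended a malonyl unit, leaving an extra methyl branch. How much of each product accumulates depends partly on what the host supplies. K207-3 on propionate has too little malonyl-CoA for good desmethyl production, and this synthase can make twenty to thirty times more of the heavier compound even with a usable swap. That peak would therefore not justify either order yet. Retest the construct you already own as follows.

1. Put the Rhizobium trifolii genes matC and matB, encoding a malonate importer and a malonyl-CoA ligase, into the K207-3 chromosome downstream of ompW, driven by lacUV5. Keep native malonyl-CoA synthesis and biotin supply intact, and introduce your existing synthase.

2. Seed six EZ-rich cultures with a 1:100 dilution of overnight growth. Take them to about OD600 0.6 at 37 °C, then chill them to 18 °C.

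3. Give every culture 0.1 mM IPTG and 20 mM propionate. Give three of them 20 mM pH-neutral disodium malonate as well, and shake the set for six days.

4. Quantify the target and the heavier product by LC-MS. Note both titres and their molar ratio against the host and feed.

The balance can tip toward your target by a factor of more than a hundred. Size the preparation of your standard around a titre of roughly 1 mg/L.

Then decide on the purchase. If the heavier peak shrinks without any gain in target, look into growth and methylmalonyl-CoA supply before spending. If neither peak responds, check malonyl-CoA with LC-MS or the RppA reporter. A flat level means adjusting MatBC expression or malonate dose, whereas a raised level makes the enzyme worth investigating and a redesign worth considering. If target titre and ratio both improve, save the money and make your standard with the present construct and malonate.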